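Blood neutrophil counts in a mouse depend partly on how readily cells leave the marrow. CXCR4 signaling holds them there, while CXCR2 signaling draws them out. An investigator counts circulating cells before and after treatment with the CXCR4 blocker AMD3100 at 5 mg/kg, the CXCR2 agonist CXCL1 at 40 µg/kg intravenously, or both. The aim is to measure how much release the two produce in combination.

The usual approach applies both stimuli simultaneously, but this can rapidly kill mice, including wild-types, for unknown reasons. Instead, weaken retention with AMD3100 and trigger exit with CXCL1 after 20 minutes, an interval known from practice to be tolerated.

If baseline is B and the agents contribute A and C, approximate additivity gives fold mobilization ≈ (B + A + C)/B. This cannot exceed twice the larger single response, and typically reaches 10 to 14.

Lethality is thinly supported and findings vary by laboratory, so pilot the staggered sequence with uninterrupted monitoring and humane endpoints.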